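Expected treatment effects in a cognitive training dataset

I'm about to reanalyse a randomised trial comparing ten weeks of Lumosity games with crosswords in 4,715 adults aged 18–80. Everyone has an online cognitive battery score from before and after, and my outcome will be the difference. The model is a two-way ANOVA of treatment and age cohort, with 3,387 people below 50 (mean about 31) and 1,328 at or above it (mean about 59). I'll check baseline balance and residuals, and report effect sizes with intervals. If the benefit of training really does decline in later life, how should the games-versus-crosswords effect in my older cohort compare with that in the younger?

Within each cohort, the treatment effect is the mean change with games minus the mean change with crosswords. Retest gains shared by both arms drop out, so an age-related decline in benefit would appear in the treatment by cohort interaction.

You might wonder whether splitting at 50 could hide that decline. Your cohorts differ in mean age by about 28 years, so a gradual decline, or one beginning in middle age, would separate them well. A loss confined to the very oldest people would be diluted by those in their fifties, but it would still lower the older cohort's average. The split therefore limits what you can say about when the decline starts, without changing the direction you should expect.

Assuming roughly equal arms, the standard error of the treatment effect will be about 0.034 standard deviations of the change score in the younger cohort and 0.055 in the older. That gives roughly 0.065 for their difference, so you have about 80% power for a gap of 0.18 standard deviations. Judge this from the interaction and its interval, rather than from whether each cohort is separately significant.

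If the benefit really declines in later life, the games-versus-crosswords effect should be smaller in your older cohort than in your younger one. It may well remain positive, but the older-minus-younger difference in effects should be negative.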